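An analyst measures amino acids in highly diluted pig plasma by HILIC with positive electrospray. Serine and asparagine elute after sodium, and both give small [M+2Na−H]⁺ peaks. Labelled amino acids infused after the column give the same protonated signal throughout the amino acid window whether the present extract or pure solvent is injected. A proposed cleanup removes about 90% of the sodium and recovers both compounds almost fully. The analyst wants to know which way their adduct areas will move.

Analyte must survive preparation, ionize and bind sodium to be counted, so adduct area is proportional to recovery × ionization efficiency × adduct fraction. The ratio of areas after and before cleanup is thus the product of three ratios. When a heavy sodium band suppresses ionization, the efficiency ratio can be large enough to make late, polar adducts grow. Here the extract already matches solvent during infusion, so there is no suppression to relieve. Efficiency and recovery ratios are both near one, leaving only adduct fraction. Predict smaller adduct peaks as usual, levelling off at whatever background sodium sustains.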